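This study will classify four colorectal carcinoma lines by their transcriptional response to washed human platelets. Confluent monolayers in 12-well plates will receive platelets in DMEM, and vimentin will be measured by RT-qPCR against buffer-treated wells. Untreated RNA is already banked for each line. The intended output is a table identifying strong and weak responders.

Each fold change will arise from a line's baseline, its responsiveness and the condition of the platelets on arrival. Medium calcium probably permits early platelet activation, so classification in plain DMEM could mislabel responsive lines.

Calibration will therefore precede classification. We will cross 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA with buffer, platelets (2 × 10⁷/mL) and TGF-β (20 ng/mL). EGTA will be added directly before the stimulus. For 2 mM in 480 µL, wells will receive 9.6 µL of 100 mM stock. Monolayers will be rinsed and lysed at 19 hours.

The working dose will maximize platelet-induced vimentin while preserving attachment, basal expression and TGF-β induction. We anticipate an optimum near DMEM's 1.8 mM calcium and possible loss of response above 3 mM. Because supporting evidence is sparse, the gain over zero EGTA will be reported separately from total induction.

A line will be labeled weak only after calibration and comparison of baseline vimentin. Loss of E-cadherin will not be required. Any change of medium will trigger recalibration.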